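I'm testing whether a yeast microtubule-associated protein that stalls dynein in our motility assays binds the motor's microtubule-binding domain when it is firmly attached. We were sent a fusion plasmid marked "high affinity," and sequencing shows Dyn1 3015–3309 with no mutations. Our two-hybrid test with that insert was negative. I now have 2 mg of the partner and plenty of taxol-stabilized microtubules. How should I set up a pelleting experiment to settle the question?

Save your partner protein until you have rebuilt the dynein fusion. Whatever the label says, 3015–3309 behaves as the weak 89:82 register of the stalk helices. That could explain your two-hybrid result and could suppress recruitment in a pellet too.

First, replace the stalk with the helices of seryl-tRNA synthetase (SRS). Order an insert encoding Dyn1 3097–3220 preceded by 23 residues of SRS's outgoing helix and followed by 29 of its return helix, with no flexible linkers. Swap it into the established mouse dynein–SRS vector. You can keep the SalI and HindIII sites and add N-terminal GFP.

If your partner might contact the stalk, also make 3019–3309 on SRS with K3077C and A3250C. The four-residue change gives the 85:82 register, but you must form the disulfide for full strong binding. Leave DTT and other reductants out afterward.

Second, express at 16 °C and purify at pH 8.0, which lets you reach higher concentrations.

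Third, measure affinity without partner. Vary polymerized tubulin T, keeping it in excess, and fit fraction bound = Bmax × T/(Kd + T). Look for about 1 µM with the graft. Your present fusion should be roughly ninefold weaker, but that figure is loose, so run it alongside.

Fourth, stop your partner from pelleting independently of dynein. If it binds tubulin's tails, digest the microtubules with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) and verify that its binding is gone. Dynein will still attach.

Fifth, hold the partner constant and titrate each fusion. Plot pelleted partner against microtubule-bound fusion, because matching inputs won't match occupancy. Use a kinesin motor domain on SRS to exclude scaffold binding. This readout was established by fluorescence microscopy, so check some pelleting conditions by imaging.

Finally, since the graft's conformation is inferred from affinity, confirm any preference using the whole motor domain, nucleotide-free versus ATP plus vanadate.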